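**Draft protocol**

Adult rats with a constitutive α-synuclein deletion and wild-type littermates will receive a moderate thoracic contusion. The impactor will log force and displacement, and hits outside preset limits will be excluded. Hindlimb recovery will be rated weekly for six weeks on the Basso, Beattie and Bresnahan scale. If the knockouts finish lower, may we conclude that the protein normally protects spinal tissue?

**Comments**

Uneven impacts are what most reviewers would query, but your logging and exclusion limits address them.

The conclusion, though, rests on a proxy that the deletion could influence directly. A proxy with several inputs cannot tell you which one changed. In Vibrio, for example, losing efflux pumps raises a supposed marker of iron starvation through an unrelated stress pathway.

Your proxy needs both surviving circuits and signals that activate them. Contused knockout mice can score about two points below controls on the mouse scale despite better axon sparing and normal activity, probably through insufficient dopamine drive. The mouse evidence is thin, and in rats this is only a suspicion, but you could end up calling a harmful protein protective. Please add these steps.

1. Pilot the D1/D5 agonist SKF-81297 in rats. The mouse dose is 1 mg/kg intraperitoneally, and may not transfer.
2. On days 7 and 14, score both genotypes blind, before and 15 minutes after agonist or randomised vehicle.
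3. Record movement time to detect general stimulation.
4. Judge tissue protection from axon and neuron counts.
5. Compare score changes between genotypes. Temporary improvement only in agonist-treated knockouts, without extra activity, would suggest weak drive, whereas no response would leave the cause open.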